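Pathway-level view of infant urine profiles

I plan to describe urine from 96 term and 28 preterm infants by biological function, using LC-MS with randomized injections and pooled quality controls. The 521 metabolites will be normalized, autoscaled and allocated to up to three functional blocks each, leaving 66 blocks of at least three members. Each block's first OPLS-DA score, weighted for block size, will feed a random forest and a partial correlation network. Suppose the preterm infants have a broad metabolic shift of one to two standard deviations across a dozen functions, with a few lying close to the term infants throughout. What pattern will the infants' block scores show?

Each block score is supervised, meaning that OPLS-DA chooses its direction using the term and preterm labels, and some metabolites count in several blocks. Could the arrangement of infants therefore reflect the procedure more than the urine?

With 96 and 28 infants, fitting noise in a block of three to ten metabolites would produce a group offset of roughly 0.4 to 0.7 standard deviations, and somewhat more in larger blocks. Your real shift is one to two standard deviations, and combining metabolites that move together generally preserves or sharpens it. Size weighting rescales a block without reordering its infants. Overlap repeats some information, which matters when interpreting individual network edges, but it will not move an infant with term-like values throughout into the preterm group. These effects are too small to change the overall arrangement.

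The block scores should therefore show much the same pattern as the original metabolites. Most preterm infants will be displaced from the term group across the dozen affected functions, with some overlap in any single block and clearer separation when the blocks are viewed together. Those scores will tend to correlate, because the same infants are shifted in each. Unaffected blocks will show extensive overlap with small fitted offsets. The few preterm infants who resemble term babies will remain near or within the term cluster, and they are the ones the random forest is most likely to misclassify.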